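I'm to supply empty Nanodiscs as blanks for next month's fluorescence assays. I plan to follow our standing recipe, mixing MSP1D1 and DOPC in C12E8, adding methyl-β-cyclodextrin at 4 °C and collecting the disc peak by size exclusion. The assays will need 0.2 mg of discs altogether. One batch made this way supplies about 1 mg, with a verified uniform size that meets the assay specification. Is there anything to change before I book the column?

The temperature catches my eye. When methyl-β-cyclodextrin removes C12E8, DOPC gives fewer, less uniform empty discs in the cold, even though it stays fluid. If I were short of material or facing a broad peak, I would assemble for 10–15 minutes at 30 °C. But this recipe already supplies five times what I need, and the collected discs are known to be uniform enough. A higher yield would change nothing about the assays. I'll book the column and make one batch at 4 °C as usual.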